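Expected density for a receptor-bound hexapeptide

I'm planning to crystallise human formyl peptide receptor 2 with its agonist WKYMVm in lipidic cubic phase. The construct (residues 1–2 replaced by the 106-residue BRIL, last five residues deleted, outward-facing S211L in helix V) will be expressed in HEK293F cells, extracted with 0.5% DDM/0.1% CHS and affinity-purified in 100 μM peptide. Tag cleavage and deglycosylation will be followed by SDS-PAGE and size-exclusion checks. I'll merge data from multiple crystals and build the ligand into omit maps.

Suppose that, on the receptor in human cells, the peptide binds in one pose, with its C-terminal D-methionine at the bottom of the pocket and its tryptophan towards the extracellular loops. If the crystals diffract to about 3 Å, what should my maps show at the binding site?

Your crystals will differ from the receptor on cells in construct, surroundings and lack of G protein, so the question is whether those differences reach the peptide. S211L faces the lipid, and the five deleted residues are cytoplasmic. BRIL is on the extracellular side and could influence the N-terminus or loops through packing, but it leaves the pocket-forming helices intact. These changes might shift affinity or the activation equilibrium. Reversing a deeply buried hexapeptide would require replacing many contacts at once, which is unlikely. A binding and signalling comparison with wild type would support that.

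Occupancy is the other consideration, since ligand lost during purification would weaken the merged density. However, 100 μM is orders of magnitude above the nanomolar or better concentrations at which this agonist acts. Provided you keep peptide in the later buffers and crystallisation setup, the site should remain essentially full, and merging isomorphous crystals will reinforce the same pose.

You should therefore see one continuous stretch of positive omit density running from the extracellular loops into the helical bundle, fitting D-methionine at the bottom and tryptophan towards the mouth. At about 3 Å, the bulky tryptophan and tyrosine side chains should establish direction and register. The lysine tip and outermost atoms may be weaker. The density alone will not establish the methionine's chirality, the orientation of the terminal amide or most waters, so use the known chemistry, with correct D-residue and amide restraints.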